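**Revision notes**

When two things raise a score, a group with more of the irrelevant one appears to have more of the other.

Estimates of how strongly brain activity spreads, made from calcium imaging, depend partly on how many neurons were followed. Small samples bias them downward, so better-sampled animals can seem to propagate activity more strongly.

Observers sorting briefly glimpsed symbols can do better under one rule merely because it groups the least visible symbols together. Seeing nothing probably hints at the answer, and the advantage resembles superior processing.

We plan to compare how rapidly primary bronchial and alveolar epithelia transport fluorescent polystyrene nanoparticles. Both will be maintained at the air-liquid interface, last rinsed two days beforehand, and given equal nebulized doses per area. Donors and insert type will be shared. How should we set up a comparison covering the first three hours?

These tissues may also differ in something besides transport that affects the outcome.

- The score, like propagation or accuracy, is early basal fluorescence.
- The extra contributor, like neuron count or visibility, is the thinness of the surface liquid.
- The false conclusion is that the drier tissue has faster cells.

Alveolar lines can differ severalfold in liquid depth, and deeper liquid probably delays gold by diluting it and lengthening its route. For these tissues and particles, that is a suspicion, and bronchial mucus may also trap particles.

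Measure depth on spare inserts at exposure time, using confocal imaging for thin or sticky layers, and add the nebulized depth. At 3 and 24 hours, collect two apical rinses separately from cells and basal medium. Then vary depth, rechecking barrier integrity. A lag caused by depth should follow it.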